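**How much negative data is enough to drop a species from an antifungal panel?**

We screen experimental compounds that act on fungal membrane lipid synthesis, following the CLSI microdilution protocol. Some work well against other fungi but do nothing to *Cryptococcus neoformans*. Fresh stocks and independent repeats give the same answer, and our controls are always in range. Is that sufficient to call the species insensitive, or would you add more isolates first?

**Best answer**

Neither would settle it until you have also tested in 5% CO2. The standard protocol uses ambient air, where CO2 is over a hundred times lower than in tissue. Host-like CO2 makes *C. neoformans* more susceptible to triazoles, and it can uncover activity in a fatty acid synthesis inhibitor that seems inert in air. Extra isolates tested the old way would share the same blind spot.

Start by making every plate twice. Use RPMI 1640 buffered to pH 7 with 165 mM MOPS, and skip serum and Tween 80, which feed the cells fatty acids. Doubling concentrations across 0.125–64 µg/mL suit most soluble compounds. Add a fluconazole row to help you see the CO2 effect.

Seed each pair from the same tube at a final 1,000 cells/mL, with 200 µL per well, and use seals that let gas through. **Give one plate air and its partner 5% CO2, with both at 35°C for 72 hours.** If you borrow a tissue culture incubator, remember that it is probably set to 37°C.

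Take the MIC at complete visual inhibition, comparing each plate with its own no-drug wells. Make sure those grew properly and the pH stayed put, since some isolates slow down in CO2 without any drug.

Now divide each isolate's air MIC by its CO2 MIC. A ratio of four or more that holds on repeating is credible. For illustration, >64 in air and 8 in CO2 would mean a shift above eightfold.

If you suspect blocked desaturation, cross the compound with oleic acid in a CO2 checkerboard. Restored growth points to that pathway, though not to a specific target, and is not by itself grounds for rejection.

Keep the species when CO2 potency is close to that against your susceptible fungi, and demote it when both atmospheres come up empty. State both values and conditions either way.

This rests on few compounds, and membrane remodeling is only the likely explanation, so check each candidate. It does not establish efficacy in infection, carry over automatically to other fungi, or replace standard clinical testing.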